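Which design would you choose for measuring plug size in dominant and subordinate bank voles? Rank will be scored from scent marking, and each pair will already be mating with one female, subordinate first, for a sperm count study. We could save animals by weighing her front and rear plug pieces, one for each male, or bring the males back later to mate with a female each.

The economical option relies on a gap between pieces marking a change of producer. Yet substances packed successively into one space can stick together and then split somewhere else entirely.

In bank voles, the front piece can carry material from both males, while the rear contains only some of the second's. Because your dominants always go second, their plugs would be understated, with the shortfall awarded to subordinates. You could erase a rank difference or reverse it.

Choose the separate matings, since a sharp break is no assurance of one piece per male. Allow at least a week's rest, use females with no other partner, and weigh each plug directly. From the double matings, keep positions, masses and totals, but list suspected mixtures as missing for both males and say how many there were.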